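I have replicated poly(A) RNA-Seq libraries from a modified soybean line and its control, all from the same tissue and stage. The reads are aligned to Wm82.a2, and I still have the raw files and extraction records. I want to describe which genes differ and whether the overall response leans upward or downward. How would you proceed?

Some rRNA survives poly(A) selection, and Wm82.a2 has dozens of ribosomal DNA segments listed as genes to collect those reads. A single difference in carryover can therefore resemble coordinated regulation, even after strict statistical and expression cutoffs. Here is my plan.

Begin with the essential task of finding those models. Compare all transcripts with nuclear and organellar rRNA sequences, accept about 90% identity over 100 bases, and review marginal cases by hand. Leave ribosomal protein genes in the analysis.

Next, obtain f, the proportion of each library's reads that match rRNA, counting every read once. Graph it by line and extraction date. Relative to mRNA, the models you found should all change by approximately the ratio of f/(1−f) between lines.

Finally, normalize and test without them, and show the upward and downward totals beside those from an unscreened run. One side could shrink by a quarter to a third, although support for that figure is slim. Claiming that the plants themselves differ in rRNA would require a separate assay on unselected RNA.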